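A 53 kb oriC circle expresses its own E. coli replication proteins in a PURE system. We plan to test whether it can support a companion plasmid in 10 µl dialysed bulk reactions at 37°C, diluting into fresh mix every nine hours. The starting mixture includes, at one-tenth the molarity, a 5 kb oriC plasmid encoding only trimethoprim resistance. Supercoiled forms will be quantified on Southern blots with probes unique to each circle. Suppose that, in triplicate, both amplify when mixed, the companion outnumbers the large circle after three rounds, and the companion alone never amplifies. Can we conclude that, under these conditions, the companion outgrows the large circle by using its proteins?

I have two claims to check: that the companion depends on the large circle's proteins, and that it increases faster.

For dependence, I ask whether the PURE mix could replicate an oriC plasmid by itself, perhaps through contaminating enzymes. The companion alone never amplifies, which disposes of that. Its only product, a trimethoprim-resistant dihydrofolate reductase, cannot copy DNA. Adding the large circle supplies genes for the replication machinery, and in a bulk reaction those proteins are free to act on any oriC. Could the companion instead be carried along by recombining into the large circle at their shared origin? A cointegrate would run as a much larger species, so it would not explain accumulation of supercoiled 5 kb circles.

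For growth, the companion starts at one tenth the molarity and ends ahead, a shift of more than tenfold, or a little over twofold per round. Dilution removes the same fraction of each, and both circles should be retained by the dialysis membrane. Both amplify, so I am not just watching one persist while the other decays. Unique probes prevent the shared origin from confusing the signals, and ordinary quantification against each circle's standards accounts for probe and transfer differences.

I do wonder about counting only supercoiled DNA, since a 53 kb circle is more easily nicked or left unfinished than a 5 kb one. That could contribute to the companion's lead. But initiation at oriC requires negative supercoiling, so finished supercoiled circles are the relevant progeny, and completing them more successfully is a legitimate way to outgrow a competitor. The claim does not specify faster forks or more frequent initiation. The direction is also what I would expect for a circle one tenth the length sharing the same machinery, and it holds in triplicate.

I see little risk in the interpretation. Under these conditions, the companion outgrows the large circle, counted as supercoiled copies, by using the proteins that circle encodes.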